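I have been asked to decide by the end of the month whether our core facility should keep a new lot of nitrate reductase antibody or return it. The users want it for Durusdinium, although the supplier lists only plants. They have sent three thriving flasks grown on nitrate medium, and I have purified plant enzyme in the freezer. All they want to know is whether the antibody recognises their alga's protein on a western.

Before judging the antibody, I need cells that contain its target. These flasks may not qualify. Related symbionts can grow happily on nitrate with barely any detectable reductase, so I could end up returning a good reagent.

The protein builds up when nitrate follows starvation. I will save some of each flask, withhold nitrogen from the rest for four days, and take a baseline. Then I will split each into 500 μM nitrate alone, 500 μM ammonium and no nitrogen, lit at roughly 150 μmol photons per square metre per second. I will lyse samples straight away at three and six hours. That schedule comes from other genera, so I should leave time to adjust it.

If the plant enzyme gives nothing, I will troubleshoot the blot and its reagents. If only the algal lanes are empty, I must examine induction and extraction as well as recognition. A band near 110 kDa that rises with nitrate and disappears with peptide competition would support keeping the lot, however empty the lanes from the original flasks look.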